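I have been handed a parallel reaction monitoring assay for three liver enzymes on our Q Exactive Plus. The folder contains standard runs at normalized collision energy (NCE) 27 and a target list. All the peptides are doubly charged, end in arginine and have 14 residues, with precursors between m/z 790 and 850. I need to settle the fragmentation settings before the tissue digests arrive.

Normally I would search around NCE 27, a habit that overshoots for short, easily cleaved peptides. Doubly charged ones ending in arginine near m/z 400-460 usually prefer a direct collision energy of 10-12, at the bottom of this instrument's range. Mine have 14 residues and sit far higher in m/z, so that concern does not apply. I will inject at NCE 23, 25, 27, 29 and 31, compare fragment areas, and extend the series if an endpoint wins. Unless another setting beats 27 in triplicate, I will keep it.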